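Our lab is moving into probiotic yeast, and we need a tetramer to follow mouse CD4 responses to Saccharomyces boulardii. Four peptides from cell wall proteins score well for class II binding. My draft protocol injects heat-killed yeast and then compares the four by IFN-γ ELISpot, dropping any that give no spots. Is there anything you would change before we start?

Yes, swap the roles of yeast and peptide. Whole yeast offers so many epitopes that cells recognizing yours may stay undetectably rare. Enlarge those populations by giving each group one peptide in adjuvant. On day 12, test their CD4 cells, with presenting cells, against killed yeast and against peptide in separate wells. Keep candidates for which both background-corrected counts surpass adjuvant-only controls, because the yeast wells are what demonstrate natural processing. I am extrapolating from limited bacterial work, so titrate the yeast and validate each tetramer in yeast-fed versus sham-fed mice.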